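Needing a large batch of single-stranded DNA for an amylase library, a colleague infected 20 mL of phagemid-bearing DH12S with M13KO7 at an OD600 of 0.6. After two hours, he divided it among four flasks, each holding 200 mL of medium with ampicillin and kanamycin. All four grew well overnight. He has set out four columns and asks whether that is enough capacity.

There may be almost nothing to load. Yield here reflects the cells originally infected, and diluting them can eliminate it even though growth continues. He should grow all four flasks to OD600 0.6 first, give each about 3 × 10¹¹ pfu, and add kanamycin two hours later without any fresh medium. Extra helper would not rescue the starter approach. Because findings differ among labs, he should check today's batch before discarding it. He can digest the particles from 1 mL with SDS and proteinase K and run them on a gel beside an undiluted control.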